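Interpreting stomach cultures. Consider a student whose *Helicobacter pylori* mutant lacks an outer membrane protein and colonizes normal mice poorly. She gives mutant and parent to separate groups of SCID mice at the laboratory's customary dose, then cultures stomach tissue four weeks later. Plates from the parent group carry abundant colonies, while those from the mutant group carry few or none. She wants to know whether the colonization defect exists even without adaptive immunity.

Bacterial burdens reflect the inoculum as well as a strain's ability to colonize. In an immunodeficient animal, a customary dose can sometimes bring a weak strain level with its parent, perhaps because both approach a ceiling. That explanation is untested, and evidence for the effect is narrow. Still, when two strains match in such a host, the investigator should check at least one tenfold lower dose before crediting the gene with immune evasion.

The student's strains do not match. Her mutant is scarce in SCID mice at a dose that establishes the parent well, so the inoculum has not concealed the defect. A dose series would spend animals without being needed for her question.

She should repeat the comparison at the customary dose in fresh SCID mice, about ten per group, adding a complemented mutant to check that the deletion is responsible. She then converts counts per gram to log10 values and subtracts the mutant mean from the parent mean. Raising ten to this difference gives the fold defect. Where mutant cultures are blank, she uses the detection limit and states that the defect is at least that large. Both the first experiment and the repeat belong in her report.

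To place the defect in time, she can culture stomachs from normal mice in the first few days, before adaptive responses develop, and test other animals for antibodies later. An early shortfall supports a problem with establishment, as does failure to seroconvert.

If the result holds and complementation restores colonization, she can conclude that the gene provides something independent of adaptive immunity. Attachment and resistance to innate defenses are both candidates. The gene might also help against adaptive responses, and measuring that contribution would require normal and SCID mice at the same dose, analyzed for a strain-by-host interaction.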